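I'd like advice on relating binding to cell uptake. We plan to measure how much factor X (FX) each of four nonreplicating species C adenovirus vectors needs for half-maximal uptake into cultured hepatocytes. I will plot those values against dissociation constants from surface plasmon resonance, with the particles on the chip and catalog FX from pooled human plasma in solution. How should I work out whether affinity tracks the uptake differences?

Secure the affinities before you plot anything. FX from plasma can interfere with these sensor measurements on particular adenovirus types, so individual points could shift even though every vector sees identical material. The effect has only been mentioned briefly, with no established direction or size, and you cannot correct for it arithmetically.

A reasonable precaution is to hold FX on ice for 30 minutes with 125 µM GGACK, which irreversibly inhibits factor Xa. Prepare a mock-treated sample too, since it is uncertain how much this helps or whether it changes binding. Dialyze the samples separately at 4°C into HEPES-buffered saline with calcium and magnesium, read their concentrations at 280 nm, and inject each repeatedly over fresh surfaces of all four vectors.

Where the samples are steady and agree, keep the affinity. Where they are steady but conflict, mark it unresolved. Where neither behaves, check remaining protease activity, aggregates and the chip. If treatment alone gives sound curves, measure all four with treated FX. Then plot only the resolved constants from double-referenced curves that fit a global 1:1 model.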